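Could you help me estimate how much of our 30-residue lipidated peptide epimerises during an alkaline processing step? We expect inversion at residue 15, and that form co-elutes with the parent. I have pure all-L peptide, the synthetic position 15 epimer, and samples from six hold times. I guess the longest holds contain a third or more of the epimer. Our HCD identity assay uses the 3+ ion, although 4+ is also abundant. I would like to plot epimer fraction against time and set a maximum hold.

First establish which precursor charge distinguishes your two pure standards, with 4+ as the leading candidate. Every point on your time course depends on this. The 3+ ion may confirm identity perfectly while responding to inversion hardly at all, making a damaged batch look unchanged. Its lower proton mobility is no reason to keep it.

1. Acquire about twenty HCD spectra of each standard at both charges, beginning at 20% normalised collision energy with all other conditions fixed.

2. Assign b and y ions within 10 ppm, treating each fragment charge separately. Express each intensity as a fraction of all matched fragment intensity.

3. For the doubly charged y ions, compute ΔI as the epimer mean minus the all-L mean, and t-test it against replicate scatter. Look for the strongest significant gain about one or two bonds C-terminal to residue 15, meaning y15 or y14. Keep the charge that shows it.

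4. Try energies from 15% to 30% and keep the one with the best contrast. Confirm that independent all-L runs differ by nearly zero.

5. Prepare mixtures containing 0, 10, 25, 50, 75 and 100% epimer in your sample matrix. Expect a roughly linear response. If that holds, fit ΔI = a + b × f, where f is the epimer fraction.

6. Measure the hold samples identically and calculate f = (ΔI − a)/b. Inspect each whole profile too. A gain at y(n) implicates a window of about three residues around positions 30 − n and 29 − n, so a maximum elsewhere calls your assumed site into question.

Evidence for this approach is limited to one peptide, and detection below about a quarter epimer is unproven. Let your mixtures set the reporting limit. If your acceptable level is lower than that limit, set the hold time with another assay. Inversion near either terminus also needs a separate test, because these spectra can miss it.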